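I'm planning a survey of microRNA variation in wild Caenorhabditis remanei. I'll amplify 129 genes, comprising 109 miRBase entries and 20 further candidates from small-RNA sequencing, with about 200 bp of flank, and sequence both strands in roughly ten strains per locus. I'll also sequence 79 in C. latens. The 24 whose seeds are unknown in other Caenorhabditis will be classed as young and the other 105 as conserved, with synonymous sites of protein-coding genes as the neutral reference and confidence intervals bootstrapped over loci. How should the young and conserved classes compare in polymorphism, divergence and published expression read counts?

Your young class is the more vulnerable to misannotation, since it lacks support from conservation, and spurious hairpins would look variable and weakly expressed. A few could exaggerate the contrast, but creating it would probably take a substantial fraction of the 24. Small-RNA evidence makes that less likely, and you can check by retaining only loci with precise 5′ ends and star reads.

Amplicon sequencing also assumes conserved primer sites, while C. remanei is exceptionally polymorphic. Allele dropout and failed C. latens amplifications will preferentially remove divergent sequences, but that should shrink the contrast rather than invent it. Similarly, codon selection can depress synonymous diversity, but this shifts the reference for both classes without changing their order.

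Expect young microRNAs to show higher polymorphism, greater divergence from C. latens and lower median read counts. The sequence contrast should be clearest in the mature region, with conserved seeds nearly invariant, and weaker in the flanks. Young genes will probably still fall below synonymous levels, consistent with weaker purifying selection rather than none. Their intervals will be wider, particularly for divergence, where only some of the 24 will have a sequenced orthologue.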